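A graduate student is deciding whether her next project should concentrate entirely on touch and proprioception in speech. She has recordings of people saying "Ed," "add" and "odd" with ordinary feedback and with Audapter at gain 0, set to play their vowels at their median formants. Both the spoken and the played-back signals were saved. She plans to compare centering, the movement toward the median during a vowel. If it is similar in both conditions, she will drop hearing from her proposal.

Recordings like these arise when software estimates a speaker's formants and filters the voice to approximate heard = median + gain × (produced − median). Both estimation and filtering introduce errors.

**Question 1. Would similar centering justify dropping hearing?**

No. Natural deviations are small enough for processing errors to dominate the remainder. Gain 0 can leave about half the measured deviation, even on equipment that magnifies accurately, and speakers may use what remains. That fraction rests on limited mid-vowel evidence from one implementation, and its audibility is unknown.

**Question 2. How does she establish what was delivered?**

She should extract formants from both signals with an independent offline tracker, because logs show only requests. She averages matching windows at 40–60% and 5–30% of the vowel. Each formant becomes c = 1200 × log2(F / baseline median), with offline medians specific to speaker, vowel and window. Each trial's distance is D = sqrt(c1² + c2²), and each speaker's ratio is R = mean heard D / mean produced D.

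Gain 1 should give R near 1. She also inspects tracks for measurement errors and constant offsets, which can inflate R. She reports everyone's ratio and decides beforehand to exclude failures, such as attenuation with R of 1 or more. For new recordings, she pilots gain 0 first. If she wants half the deviation, she raises the gain only when R is clearly below 0.5.

**Question 3. What can the proposal then claim?**

Unchanged centering would mean that the measured reduction had no detectable effect. Independence from hearing requires negligible heard deviation from early in the vowel. She should also examine stages of about 15 trials, since distance from the median can grow within a few dozen trials without showing in block averages. Comparing 95% ellipse areas helps separate spread from drift, although evidence that attenuation increases spread is only suggestive.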